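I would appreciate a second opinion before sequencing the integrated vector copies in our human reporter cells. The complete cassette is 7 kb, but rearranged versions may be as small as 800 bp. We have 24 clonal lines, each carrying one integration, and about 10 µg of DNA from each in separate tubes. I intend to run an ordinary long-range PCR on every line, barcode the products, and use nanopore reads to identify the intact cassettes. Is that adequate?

Yes, your plan fits these samples. Amplification needs special care when a few dozen templates of very different lengths share a tube and must go through about forty cycles. There, molecular tagging followed by four ten-cycle rounds, with bead cleanup and one-third transfer into fresh mix, can provide a library without losing the long forms.

Your lines are clonal and have one integration apiece. Each tube therefore holds a single kind of target, so a deleted cassette in one line cannot compete with a complete cassette in another. That target is also plentiful, since 100 ng of diploid human DNA represents about 15,000 cells. Proceed in the usual way.

1. Put about 100 ng from each line into its own long-range PCR, using primers at the cassette ends. Include parental DNA, a water blank, and a known complete cassette as controls.
2. Run about 30 uninterrupted cycles. Set the extension time for 7 kb in every tube, following the enzyme supplier's instructions.
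3. Examine the products on a gel. Expect one main band per line. Repeat any reaction with several bands, and consider mispriming or a mixed culture. A blank lane may mean a lost primer site.
4. Purify each product with beads at a ratio that retains 800 bp, such as 1.0×, and measure its concentration by fluorescence.
5. Convert mass to amount with fmol ≈ 1,515 × ng / length in bp. Barcode the products separately and pool equal molar amounts, because equal masses would supply far more of the short molecules.
6. Sequence with a length filter low enough to admit the smallest product, build a consensus for each barcode, and align it to the cassette map.

All target reads under one barcode describe the same integration, so you need neither molecular tags nor size fractions to decide which lines are intact.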